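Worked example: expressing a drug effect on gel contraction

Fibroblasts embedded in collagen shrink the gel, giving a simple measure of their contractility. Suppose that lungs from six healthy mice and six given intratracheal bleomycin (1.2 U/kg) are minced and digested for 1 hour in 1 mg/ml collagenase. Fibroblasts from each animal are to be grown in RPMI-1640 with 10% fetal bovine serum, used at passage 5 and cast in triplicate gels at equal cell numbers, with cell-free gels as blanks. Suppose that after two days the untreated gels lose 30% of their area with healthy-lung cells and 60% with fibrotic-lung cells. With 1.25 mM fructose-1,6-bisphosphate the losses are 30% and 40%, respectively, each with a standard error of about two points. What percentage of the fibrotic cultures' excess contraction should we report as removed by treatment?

Excess contraction is the difference between fibrotic and healthy cultures under the same conditions. It is 60 − 30 = 30 points without treatment and 40 − 30 = 10 points with treatment, so 20 of the 30 points disappear.

If that result proved wrong despite clean blanks, one step to revisit would be the expansion to passage 5. Digestion, serum and stiff plastic can activate healthy fibroblasts and select against fibrotic ones, and cell-free gels would reveal none of this. To undermine the calculation, however, the cultures would have to converge until there was little excess to measure. Here they differ by 30 points, with a standard error of about 2.8. Culture may have altered the original difference, but it has clearly not erased it, and the question concerns the cultures themselves.

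The other step invisible to the blanks is the treatment incubation, during which toxicity or an osmotic effect could weaken contraction. A general effect large enough to remove 20 points should also show in the healthy gels, which remain at 30%. The added osmolarity is also only a few milliosmoles per litre against roughly 290. Gel area cannot separate reduced force per cell from a selective effect on cell number, but that bears on the mechanism and leaves the measured reduction intact.

The figure to report is therefore (60 − 40)/(60 − 30), or about 67% of the excess contraction removed, with a propagated standard error of roughly 10 percentage points if the four means are treated as independent.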